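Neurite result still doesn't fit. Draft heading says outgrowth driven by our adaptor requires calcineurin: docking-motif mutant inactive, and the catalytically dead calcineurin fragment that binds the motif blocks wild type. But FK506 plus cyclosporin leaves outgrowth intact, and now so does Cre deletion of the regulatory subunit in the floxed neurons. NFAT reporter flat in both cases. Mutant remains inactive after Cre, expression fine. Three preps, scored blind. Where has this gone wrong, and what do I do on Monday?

The experiments look sound, and your heading is wrong. The mutation destroys the motif and the fragment covers it, so either could exclude any partner that binds there. Their agreement never showed a calcineurin requirement. Outgrowth survives two independent ways of silencing calcineurin, while the mutant still fails after Cre, which points to another job for the motif.

Most likely, another partner binds an overlapping site, though evidence for this in other proteins is mixed, so test it in your neurons. Next, the mutation could disrupt folding or localisation. Least likely, the catalytic subunit acts as a scaffold, though it is usually destabilised without the regulatory subunit.

On Monday:

1. Change the heading to "Adaptor-driven outgrowth requires the docking motif but not calcineurin activity."

2. Compare wild-type and mutant localisation, and blot Cre lysates for both subunits. Confirm that the regulatory subunit is gone, since a flat NFAT reporter can miss residual activity. If plenty of catalytic subunit remains, knock it down to test scaffolding.

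3. Set up the fragment in Cre-deleted neurons, alongside a version with a disrupted docking surface. Inhibition by only the binding-competent fragment would support masking, while inhibition by both would suggest a nonspecific effect.

4. Plan triplicate pulldowns for mass spectrometry with wild type, mutant, wild type plus fragment, and tag alone. The best candidates will be lost with both the mutation and the fragment, so knock those down and score outgrowth. If binding is too transient, use TurboID.

If no partner emerges, scan the motif and its flanks with alanines. A mutant that loses calcineurin binding but still drives outgrowth would separate the two functions.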